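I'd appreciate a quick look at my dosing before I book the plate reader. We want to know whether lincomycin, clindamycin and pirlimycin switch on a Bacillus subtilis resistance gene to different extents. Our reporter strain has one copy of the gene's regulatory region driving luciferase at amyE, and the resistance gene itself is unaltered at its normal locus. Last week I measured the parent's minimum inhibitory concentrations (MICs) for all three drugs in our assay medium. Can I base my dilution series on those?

Yes, use those values. Parental MICs become unreliable when a tag is attached to the resistance protein, because it can reduce protection unevenly, even among close analogues. That calls for comparing parent, tagged and knockout strains on each drug.

Your luciferase is made separately and the resistance protein is unchanged, so there is no tag to impair it. Run a twofold series below each parental MIC, include a drug-free control, and record luminescence and optical density together. Compare signal per unit of density at doses where growth remains close to normal.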